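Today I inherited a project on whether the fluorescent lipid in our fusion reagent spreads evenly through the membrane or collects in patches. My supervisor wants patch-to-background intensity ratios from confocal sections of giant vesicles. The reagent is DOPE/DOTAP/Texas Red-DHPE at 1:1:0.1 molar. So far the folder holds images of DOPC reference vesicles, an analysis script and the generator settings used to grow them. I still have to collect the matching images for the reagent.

Images like these begin with a dried lipid stack whose bilayers separate and swell in an AC field. My ratios only mean something if that produces single membranes, since overlapping ones would masquerade as dye enrichment.

Here the label itself gets in the way. Around 5 mol% aromatic dye pushes DOPE/DOTAP toward interconnected, nonlamellar structures from about room temperature up. Bench swelling would likely give me a few multivesicular clumps at best, even with plasma-treated slides and a stronger field.

I will therefore electroform at a measured 3 ± 1 °C, where the labeled mixture should be lamellar, for three hours in 150 mM sucrose on plasma-cleaned ITO. I will tune the amplitude upward only in cold runs. Using less dye would change the very membrane I am meant to describe.

After 30 minutes in matched glucose at 20 °C on avidin-coated glass, I will analyze only sedimented vesicles, dividing patch intensity by that of the surrounding membrane. Fluid domains roughly twice as bright can be genuine. Why cooling works is inferred, and the structures appear metastable, so every batch gets the same thermal history.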